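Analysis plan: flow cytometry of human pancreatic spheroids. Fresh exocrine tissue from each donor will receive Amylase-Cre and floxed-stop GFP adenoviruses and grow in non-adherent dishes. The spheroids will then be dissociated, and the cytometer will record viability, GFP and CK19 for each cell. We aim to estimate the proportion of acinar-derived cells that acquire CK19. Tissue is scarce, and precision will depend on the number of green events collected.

Primary samples will be exposed to both vectors overnight at 4°C, each at a multiplicity of 100, then washed and grown at 37°C for five days. Conventional warm exposure would shrink the GFP gate because the amylase promoter fades during delivery. Chilling preserves acinar identity while permitting transduction, leaving the promoter able to drive Cre on rewarming. The endpoint is GFP and CK19 double-positive events divided by all GFP-positive events, among viable singlets. Because efficiency in suspension is less certain, each donor will also supply a warm overnight comparator.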